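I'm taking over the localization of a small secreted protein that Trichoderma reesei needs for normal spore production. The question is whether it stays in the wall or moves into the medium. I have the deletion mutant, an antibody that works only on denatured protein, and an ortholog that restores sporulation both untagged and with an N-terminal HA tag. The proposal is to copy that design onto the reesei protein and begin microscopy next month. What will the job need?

An anti-HA image arises wherever the tag ends up. The signal peptide sends the fusion into the secretory pathway, and an inactive molecule can finish in the same compartment as an active one. So a good picture won't tell me that my fusion works. Nor will the ortholog, because identical tagging can spare one small secreted fungal protein and inactivate its counterpart. That is established for a Cbp1 pair expressed in Histoplasma. For my family I'll treat tolerance as unknown and leave time for total failure.

1. I'll build tagged and untagged versions with the same signal peptide, promoter and terminator, and put them into the same deletion strain.

2. I'll count spores from about three independent tagged lines beside the untagged complement, the empty-vector mutant and the wild type. Everything else depends on this comparison. A working fusion should give counts near the untagged complement's, and a dead one counts near the mutant's.

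3. If it fails, I'll blot supernatants to see whether it is secreted about as well as the untagged protein. A scarce fusion sends me back to expression.

4. If it is secreted well and still fails, I'll first try another tag, position or ortholog. Failure with HA wouldn't condemn the N-terminus. My quickest option is the tagged ortholog, which already rescues and can act as a surrogate.

5. I'll image the functional fusion beside an untagged strain under identical settings, to identify background.

6. I'll fractionate cultures and blot for the fusion, the untagged native protein and compartment markers. Our antibody is fine for that. This also helps with the possibility that some molecules lose their tag and supply the activity while I image the rest. Agreement supports the compartment, though not finer features such as puncta.

I'll order both constructs this week and schedule the spore counts ahead of microscopy. Next month's slot goes to the reesei fusion if it rescues, and otherwise to the tagged ortholog.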